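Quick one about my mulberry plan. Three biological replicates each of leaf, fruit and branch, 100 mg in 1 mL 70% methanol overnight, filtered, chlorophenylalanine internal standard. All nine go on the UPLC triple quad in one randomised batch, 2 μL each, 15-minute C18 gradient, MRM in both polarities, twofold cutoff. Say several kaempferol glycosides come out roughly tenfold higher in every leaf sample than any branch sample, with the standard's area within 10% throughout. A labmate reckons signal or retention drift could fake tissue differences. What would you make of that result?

If this result were wrong despite a steady internal standard, the fault would have to follow tissue type and escape chlorophenylalanine. Drift is a poor candidate. Sensitivity would need to change about tenfold, in step with tissue identity across a randomised order, while the standard stayed within 10%. Retention drift could push a peak out of a scheduled MRM window, but it too would follow injection order, and it would show as shifted or clipped peaks.

Ion suppression is a real blind spot, because the standard reports only on its own retention time and polarity. Branch phenolics eluting with a glycoside could suppress it in every branch sample. However, creating the whole difference would require about 90% suppression of several separate peaks, with little in leaf. Each injection carries only about 0.2 mg of tissue, spread over a 15-minute gradient. Errors of tens of percent, or occasionally twofold, are a more realistic rough estimate, and leaf extract is at least as likely to suppress.

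Further back lies extraction, since a dissolved standard cannot show what stayed inside woody tissue. Branch would have to release only a tenth as much of its content as leaf does. That is unlikely for ground material left overnight in 70% methanol, which dissolves these glycosides well. Even a twofold recovery bias combined with twofold suppression would leave the difference above the cutoff.

The result is best read as a real enrichment of these kaempferol glycosides in leaf over branch, per mass of tissue extracted, which also fits the usual accumulation of flavonols in light-exposed leaves. The labmate's drift explanation does not hold up. The plan can stand, with tenfold reported as an approximate ratio of relative abundance.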